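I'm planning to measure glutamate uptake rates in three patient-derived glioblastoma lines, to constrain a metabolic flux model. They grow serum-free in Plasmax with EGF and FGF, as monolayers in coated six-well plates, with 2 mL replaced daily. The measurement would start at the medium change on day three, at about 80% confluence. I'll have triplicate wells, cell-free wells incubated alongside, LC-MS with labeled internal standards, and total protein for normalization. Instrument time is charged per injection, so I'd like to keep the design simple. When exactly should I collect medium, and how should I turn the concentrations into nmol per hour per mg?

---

The cheapest design would compare fresh medium with medium collected at the next daily change, but that works only if glutamate lasts the day. Plasmax contains roughly 100 µM, so each well starts with about 200 nmol. With an illustrative 0.25 mg of protein, uptake of just 35 nmol per hour per mg would consume that supply in 24 hours.

Could these cells go that fast? Conventional glioma lines often release glutamate, but serum-free patient-derived cells can retain astrocyte-like, high-affinity transporters. Exhaustion within hours is therefore a real risk, though results differ between labs and it is uncertain for any given line. A 24-hour sample would then report the supply divided by time and protein, giving tight replicates and a falsely low flux.

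Other errors look smaller. Cell-free wells account for evaporation and chemical changes in the medium, internal standards handle ion suppression, and growth matters little over a few hours. The sampling window is the main unknown, and banking aliquots allows it to be chosen without many injections.

Collect 20 µL from each well immediately after the change and at 0.5, 2, 6 and 12 hours, spin and freeze the aliquots, and then harvest protein. Inject one well's series per line first. Choose the time when glutamate has fallen by about 15 to 30%, or the last time if it changes less, and run only that point and time zero for the remaining wells and matching blanks.

Calculate net uptake as the concentration drop in µM, minus the drop in cell-free wells, multiplied by volume in mL and divided by hours and mg of protein. This gives nmol per hour per mg directly, with negative values indicating release, and the withdrawals alter volume by only a few percent. Enter it in the model as the rate in fresh medium, since it may not persist all day.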